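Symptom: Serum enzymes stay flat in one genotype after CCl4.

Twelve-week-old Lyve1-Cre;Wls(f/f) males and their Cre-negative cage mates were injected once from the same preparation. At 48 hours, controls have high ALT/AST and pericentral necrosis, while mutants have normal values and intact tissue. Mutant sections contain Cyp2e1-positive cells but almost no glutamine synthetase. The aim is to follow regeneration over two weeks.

Explanation: This is the expected outcome when endothelial Wls is lost before dosing. Scaling damage to Cyp2e1 area predicts a small lesion, yet there may be none. The remaining cells might activate too little CCl4 to die, although that idea is untested. Missing glutamine synthetase can result from deletion alone.

Confirmation: Review injection records, then compare enzymes and histology with mutants given vehicle. Only small numbers of animals underpin this expectation, so bleed a few mice earlier to check for a passing rise. Do not extend it to other doses or lines. Stellate Rspo3 deletion, for example, only reduces necrosis, and endothelial Rspo3 deletion leaves injury unchanged. Each genotype needs its own measurement.

Solution: Do not score these mutants as fast healers. Start again with Cdh5-CreERT2;Wls(f/f) and Cre-only mice, giving CCl4 before three consecutive daily tamoxifen doses. Run both genotypes without CCl4 too. Once 48-hour ALT/AST rises and subsequent histology establish equivalent damage, track glutamine synthetase, Cyp2e1 and E-cadherin on days 5, 7 and 15 against each genotype's baseline.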